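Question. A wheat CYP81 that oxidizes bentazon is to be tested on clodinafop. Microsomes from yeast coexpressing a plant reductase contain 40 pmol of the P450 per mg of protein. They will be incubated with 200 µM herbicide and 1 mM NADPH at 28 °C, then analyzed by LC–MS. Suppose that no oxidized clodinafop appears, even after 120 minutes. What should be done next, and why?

Model answer. The evidence would be an absence of signal in a test that has never been shown to give that signal. Such an absence has two readings: the catalyst cannot perform the reaction, or the test conditions do not reveal it. Repeating the test cannot separate them.

Here, the expression figure shows that protein is present, and bentazon turnover shows that some is functional. Neither establishes that microsomes reveal clodinafop oxidation. Indeed, certain wheat CYP81s are negative on clodinafop and pinoxaden in microsomes but produce small amounts of oxidized products in intact yeast. Longer exposure is one untested explanation. Stopping now could wrongly strike clodinafop from this enzyme's substrates.

The next step is whole-cell feeding. Incubate induced cultures with clodinafop for 24 hours, with empty-vector yeast treated identically. No NADPH need be added, as the cells make their own. Compare supernatants by LC–MS, and confirm any extra peak by accurate mass and fragmentation. Where one is available, include a known clodinafop-oxidizing enzyme in each format, since only a control on the same substrate validates a negative. Product above background would demonstrate turnover, though it would give no specific activity. Until this feeding is done, the enzyme should not be called inactive.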